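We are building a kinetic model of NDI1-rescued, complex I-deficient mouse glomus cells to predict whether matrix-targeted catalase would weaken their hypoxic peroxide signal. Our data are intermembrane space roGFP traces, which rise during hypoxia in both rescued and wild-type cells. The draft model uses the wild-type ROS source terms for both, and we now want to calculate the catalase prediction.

That prediction depends on where peroxide originates. Let hypoxia lower matrix dehydrogenase production by D and increase leakage from matrix-facing NDI1 by L. The net change is L − D. Without NDI1, this is negative. With L > D, it becomes positive, even alongside complex I, and escaping peroxide could mimic the native intermembrane signal.

Your traces therefore cannot justify shared source terms. Measure hypoxic minus baseline F400/F484 with matrix roGFP, subtracting background, and fit each genotype separately. A rise in rescued cells supports an added source that catalase could intercept, although leakage and diffusion remain inferred.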